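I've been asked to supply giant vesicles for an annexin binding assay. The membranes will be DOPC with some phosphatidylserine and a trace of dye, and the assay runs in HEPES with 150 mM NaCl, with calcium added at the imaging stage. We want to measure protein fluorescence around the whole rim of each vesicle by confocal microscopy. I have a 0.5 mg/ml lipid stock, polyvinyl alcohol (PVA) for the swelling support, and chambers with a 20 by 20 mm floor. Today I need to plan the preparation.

A rim measurement needs vesicles that touch nothing, so the NaCl is what I have to plan around. At that concentration DOPC swells on PVA into tightly packed domes anchored to the film. Tapping works for the closed spheres that grow in low salt, but here it would probably give me clumps whose rims I couldn't tell apart. Sonicating them, even for seconds, would leave smaller vesicles with tubules inside and debris outside.

My two priorities are therefore to use very little lipid and to harvest with a soft flow of buffer.

1. I'll plasma clean the glass, spin coat it with 5% PVA (molecular weight about 145,000), and dry it at 50°C for 30 minutes.
2. I'll spread lipid evenly at about 1.3 µg/cm² so the vesicles have room. The volume in µl is 1.3 times the area in cm² divided by the concentration in mg/ml, so I need 1.3 × 4 / 0.5 = 10.4 µl.
3. After at least two hours under vacuum, the film gets 1 ml of buffer for about an hour. I'll start at room temperature, which suits DOPC.
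4. I'll focus on the film and then a few micrometers higher to see whether I have crowded domes or separate spheres.
5. Without tapping anything, I'll gently pipette 200 µl up and down just above the surface.
6. Using a cut tip, I'll move the vesicles into a chamber treated for five minutes with 3 mg/ml beta-casein, which stops them bursting on the glass.

After transfer I want clean, single vesicles of about 10–100 µm. Clumps would tell me to lower the load and guard against knocks, while small or tubulated vesicles would call for gentler handling.

This approach rests on qualitative images of DOPC, so the load is a first guess, and my charged mixture may behave differently. I'll grow parallel chambers, tap one, pipette the other, and count single, clustered and defective vesicles.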